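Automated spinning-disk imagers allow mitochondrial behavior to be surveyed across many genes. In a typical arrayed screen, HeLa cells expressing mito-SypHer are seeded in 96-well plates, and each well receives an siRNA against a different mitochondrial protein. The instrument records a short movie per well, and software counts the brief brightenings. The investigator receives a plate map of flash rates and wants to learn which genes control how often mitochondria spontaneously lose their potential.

Such a map blends two quantities. Each flash is a pH response to a passing loss of potential, so:

Flash rate = depolarization rate × fraction of depolarizations that flash.

Removing a protein can push that fraction close to zero while leaving the depolarization rate untouched. The well then looks like a strong hit, and replicate plates merely reproduce the error.

The screen should therefore acquire TMRM, starting at 4 nM, concurrently with SypHer at 37°C. The imager must dwell on each field and take at least one frame per second, even at the cost of throughput. Have the software find sharp, reversible decreases in TMRM alone, then test each region for a SypHer increase beginning within about one frame. Produce two maps, one of depolarizations per cell per minute and one of the fraction that flash. The first nominates genes for event initiation, and the second nominates genes for the pH response.

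Because evidence across laboratories is mixed, begin with a pilot plate and check that untreated wells reach a fraction near 0.9 or above.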